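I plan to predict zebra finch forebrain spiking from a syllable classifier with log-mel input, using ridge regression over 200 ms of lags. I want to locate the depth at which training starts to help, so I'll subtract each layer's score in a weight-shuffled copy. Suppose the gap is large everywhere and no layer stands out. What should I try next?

Your profile would rest on a scrambled model standing in for one that never learned. Scrambling can destroy information that an untrained model passes on, probably because large trained weights, once misplaced, saturate units. A loss early in your copy would reach every later layer, making training look helpful throughout. The evidence comes from monkey cortex, so for finches this is a suspicion to test.

Rebuild the control with the classifier's default initialization, using several seeds and the same preprocessing, and load no trained weights or normalization statistics. Then regress spiking directly on the log-mel input over the same 200 ms. Early untrained layers should roughly match that score. If they fall far short, look for saturated or silent units. Once they pass, redraw the depth profile as trained minus freshly initialized.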